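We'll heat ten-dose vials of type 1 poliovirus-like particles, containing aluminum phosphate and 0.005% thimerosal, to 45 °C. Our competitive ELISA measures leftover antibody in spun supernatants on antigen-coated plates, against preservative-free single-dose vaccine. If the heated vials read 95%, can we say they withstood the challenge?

Your sample contains something your yardstick doesn't, and material accompanying a target can blunt its assay. Sheep swab extracts, for example, can inhibit PCR so badly that dilution uncovers missed infections.

Here, thimerosal follows the supernatant onto the plate and can lower the signal ceiling and alter the slope, apparently by affecting coating antigen or antibody. In your format, suppression looks like extra antigen. That 95% could therefore conceal a real loss of unknown size.

Compare heated vials with unheated ten-dose vials of identical composition, thimerosal included, held at 4 °C. Dilute them side by side, fix the plateaus and slope from the unheated curve, and calculate 100 × reference EC50/sample EC50. If the shapes agree and that figure stays near 100%, you can say that the antigen withstood this heating.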